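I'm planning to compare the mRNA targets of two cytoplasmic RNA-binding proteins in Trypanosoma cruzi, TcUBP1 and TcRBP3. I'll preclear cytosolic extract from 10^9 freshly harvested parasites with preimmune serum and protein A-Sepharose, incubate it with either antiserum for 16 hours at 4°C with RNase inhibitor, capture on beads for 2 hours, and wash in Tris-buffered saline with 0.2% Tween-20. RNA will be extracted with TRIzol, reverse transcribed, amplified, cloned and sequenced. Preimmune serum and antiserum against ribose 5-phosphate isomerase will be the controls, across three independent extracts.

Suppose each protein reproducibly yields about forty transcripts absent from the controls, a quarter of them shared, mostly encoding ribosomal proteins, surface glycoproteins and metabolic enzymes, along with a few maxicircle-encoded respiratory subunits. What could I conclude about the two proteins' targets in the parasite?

Native immunoprecipitation recovers whatever RNA a protein holds at the end of the incubation. Without crosslinking, contacts made in the cell can dissociate and new ones can form, and 18 hours in extract allows ample exchange even at 4°C. Lysis can also release RNAs from compartments that the protein never enters.

The maxicircle transcripts suggest that this has happened here. They are made and translated inside the mitochondrion, where a cytoplasmic protein should have no access to them. They are also very U-rich, making them good ligands for a protein such as TcUBP1. The likeliest explanation is that they leaked out during extraction and were bound in the tube.

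Your controls cannot exclude this. Preimmune serum and the isomerase antiserum reveal RNA that sticks to beads, antibodies or an unrelated protein, whereas binding after lysis depends on the RNA-binding protein itself. It would be absent from both controls and would recur in all three extracts.

Deleting the mitochondrial hits would not rescue the list, because they are simply the ones you can recognise as out of place. Abundant ribosomal protein and surface glycoprotein mRNAs could have been acquired in the same way. Many may be real targets, but these data cannot say which. Likewise, the shared quarter could reflect similar sequence preferences in extract, and with only about forty transcripts sampled by cloning, absence from one list is weak evidence of selectivity.

You could conclude that the proteins associate with overlapping sets of candidate RNAs in extract. To establish targets in the parasite, UV-crosslink living cells, shorten the capture, and wash stringently enough to remove noncovalently bound RNA. Add distinguishable RNA from another species at lysis to measure binding in the tube. Transcripts that remain enriched in a crosslink-dependent way, while the added and maxicircle RNAs drop out, would be credible cellular targets.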